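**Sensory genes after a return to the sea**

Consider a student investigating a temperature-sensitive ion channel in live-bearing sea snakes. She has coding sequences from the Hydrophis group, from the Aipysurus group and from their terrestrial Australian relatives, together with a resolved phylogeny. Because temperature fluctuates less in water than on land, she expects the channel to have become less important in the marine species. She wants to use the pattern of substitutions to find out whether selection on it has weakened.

Her question calls for testing each marine group in its own right. The program RELAX models dN/dS, written ω, as ω(test) = ω(reference)^K. Selection is relaxed when K is less than 1 and intensified when it is greater. Marking all sea snakes as test makes them share one K, which can be dominated by one group. She could then obtain convincing intensification and abandon her hypothesis, even though the other group is significantly relaxed. Neither good convergence nor a small p-value protects her from this.

The work proceeds in six steps.

1. Plot verified premature stops, frameshifts and splice-site changes on the phylogeny. Different mutations in different species suggest separate losses. Keep pseudogenes that align, and mask their damaged codons.
2. Settle the subdivisions before seeing any fits. Here the two marine groups are the natural choice. They are needed even when every copy is intact, since constraint can weaken before a gene breaks.
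3. Obtain a preliminary K for all sea snakes against the terrestrial species.
4. Test each marine group, with its internal branches, against those same terrestrial species. Name the reference explicitly and leave the other marine group unlabelled, so that it cannot slip into the baseline. Adjust the p-values for multiple testing.
5. Set the K values side by side. Agreement in direction justifies the overall summary. Disagreement requires two separate conclusions, and a check of the overall test with the apparent driver removed.
6. Cross-check against the mutation map and branch-model dN/dS. Intensification among pseudogenes suggests mixed regimes or misalignment. Refit without pseudogenes to see whether intact copies are relaxed, and use the same groupings on related genes to judge specificity.

Finer division sacrifices power, so she should stop before reaching groups of a few short branches, and a nonsignificant test leaves the question open. Relaxation does not prove that the channel is nonfunctional. Where a sequence has decayed beyond alignment, its inactivating mutations must supply the evidence instead.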